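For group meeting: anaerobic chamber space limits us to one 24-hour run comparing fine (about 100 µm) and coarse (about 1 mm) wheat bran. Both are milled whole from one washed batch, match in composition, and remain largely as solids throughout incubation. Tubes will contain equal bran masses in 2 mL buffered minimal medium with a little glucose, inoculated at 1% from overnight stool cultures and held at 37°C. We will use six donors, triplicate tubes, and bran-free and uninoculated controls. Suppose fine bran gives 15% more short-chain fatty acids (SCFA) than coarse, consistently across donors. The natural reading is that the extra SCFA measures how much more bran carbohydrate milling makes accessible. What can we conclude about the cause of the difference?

For the extra SCFA to measure newly accessible carbohydrate, the brans must differ only in size, the acids must come from fermentation, and size must act only through the supply of substrate.

Whole milling from one batch and matched composition settle the first. Uninoculated tubes cover acids released by the bran itself. Consistency across six donors makes chance an unlikely explanation.

That leaves me assuming bran is only food. But it stays solid, so it is also a place to live. At equal mass, a tenfold smaller diameter gives roughly ten times the external area, if shapes are similar. Starting from a 1% inoculum of liquid-grown cells, more attachment space could speed establishment, favour different organisms and bring cross-feeders together. Any of these could change SCFA at 24 hours without exposing any additional carbohydrate. Labs report mixed results on such a physical effect, so I can't take it as given.

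Do my bran-free tubes catch that? They remove the food and the surface together, so they cannot separate them.

Is there too little glucose to matter? If it is exhausted everywhere, faster use alone adds nothing. But the products could still shift: a mole of hexose can give roughly two of acetate or one of butyrate, and lactate may or may not be converted onward. That applies to bran sugars too, so I cannot rule out a 15% difference on those grounds. Greater accessibility remains plausible, but this readout doesn't isolate it.

With only one run, I'll add fine and coarse inert particles, matched approximately to the bran in size and volume, to the same medium for each donor. A gap there would show a physical contribution, though no gap would not exclude bran-specific colonisation. I'll also measure residual bran carbohydrate against the uninoculated tubes. From SCFA alone, I'll report that finer milling raises 24-hour production by 15%, with the cause unresolved.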